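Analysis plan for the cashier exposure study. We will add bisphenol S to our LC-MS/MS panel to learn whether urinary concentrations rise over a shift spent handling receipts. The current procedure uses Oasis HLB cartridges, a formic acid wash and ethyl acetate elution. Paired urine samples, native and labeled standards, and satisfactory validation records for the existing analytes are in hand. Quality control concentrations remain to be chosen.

A result reported on the existing validation could label exposed cashiers as nondetects, because these conditions can lose much of the bisphenol S while other analytes recover fully. Evidence is limited, so we will first compare HLB with Bond Elut Plexa. For each, we will run blanks and spike three pooled urine aliquots before extraction and three afterwards, using labeled bisphenol S. Percent recovery is 100 × pre-extraction spike area / post-extraction spike area. We will include the entire panel, since polar neutrals can favor HLB, and choose the sorbent before fixing control concentrations.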